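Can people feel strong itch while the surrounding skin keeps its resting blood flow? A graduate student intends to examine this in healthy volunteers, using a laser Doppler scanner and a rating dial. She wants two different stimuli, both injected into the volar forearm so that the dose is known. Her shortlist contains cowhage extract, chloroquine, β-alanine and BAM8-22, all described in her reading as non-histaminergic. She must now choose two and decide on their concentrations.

The right pair is β-alanine, at 8.9 mg/mL, and BAM8-22, at 0.04 mg/mL. The label "non-histaminergic" cannot guide this choice, because flare depends on whether mechano-insensitive C-fibres fire, and that varies with route as well as agent.

Cowhage spicules dilate only about a square centimetre of skin, whereas injected extract can dilate upwards of ten, apparently by reaching deeper endings. Injected chloroquine also spreads flare, with pain and little itch. It is tempting to reject BAM8-22 because it can release mast-cell histamine, but at this concentration any erythema usually stays local. Avoid the much stronger solutions used to load spicules.

Dissolve each agent in synthetic interstitial fluid at pH 7.4 and give 50 µL intracutaneously, using separate sites and intervals of at least 10 minutes. Image beforehand and after 1.5 and 3.5 minutes, recording the larger area above baseline noise. Since these recommendations rest on little evidence, try them first alongside vehicle and histamine. Re-examine any trial in which vasodilation spreads clearly beyond 1 cm² or itch peaks below 1 out of 10.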